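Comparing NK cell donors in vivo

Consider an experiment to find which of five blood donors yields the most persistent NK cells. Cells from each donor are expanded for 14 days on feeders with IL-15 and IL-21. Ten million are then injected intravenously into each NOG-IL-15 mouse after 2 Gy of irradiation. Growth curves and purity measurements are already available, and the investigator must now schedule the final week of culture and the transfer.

The cells should spend their last two to four days without cytokines. Feeding until harvest seems natural, but it delivers activated cells that release interferon-gamma, and recipients can lose weight within 24–48 hours. The loss is usually transient, yet with some donors it is drastic enough to remove animals selectively from the comparison. Resting can prevent this without reducing engraftment.

Grow surplus cells, wash every culture on day 12, and reseed in medium containing no cytokines, not even IL-15. On day 14, recount viable cells and compare them with an unrested aliquot. CD69 should fall while CD16, NKp46, NKG2D and CD38 persist.

Irradiation worsens the weight loss, and even 1.5 Gy can be too harsh for NOG-IL-15 mice. Start at 0.9 Gy on day 10, confirming the dose on your irradiator.

The evidence is limited and laboratories report mixed results, so pilot each donor beside irradiation-only controls. Weigh mice before irradiation, at injection and daily thereafter. If the cells still cause losses, lengthen the rest towards four days, provided viability holds.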